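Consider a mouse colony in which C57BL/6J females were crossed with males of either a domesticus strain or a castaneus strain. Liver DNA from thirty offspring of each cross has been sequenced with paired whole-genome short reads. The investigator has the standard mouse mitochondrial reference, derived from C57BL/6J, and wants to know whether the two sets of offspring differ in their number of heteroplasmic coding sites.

Map all sixty animals to the standard reference with identical settings. Separate references are needed when samples belong to deeply divergent maternal lineages, because the lineage farther from the reference can gain false mixed sites despite high depth and strict filters. Here every mother is C57BL/6J. Mitochondria are inherited maternally, so both groups already match the reference, whichever subspecies sired them. The ordinary procedure is appropriate.

1. Remove duplicates from the alignments, and retain properly paired primary alignments with mapping quality above 30.
2. Tally bases with quality of at least 20 at each coding position. Record a position as missing if its depth is below five.
3. Call a covered position mixed when its minor allele fraction is at least 0.15. Total the mixed and missing positions for each mouse.
4. For each kind of count, calculate an outlier limit as the upper quartile plus 1.5 times the interquartile range. Pool the crosses if their distributions agree, and otherwise calculate separate limits. Flag mice that exceed either limit.
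5. Compare mixed-site counts between crosses with a rank test. Littermates can inherit the same heteroplasmy, so summarize the counts by mother before testing.
6. Report the comparison with and without the flagged mice, since excluding animals for high counts acts directly on the outcome of interest.

Interpret the calls with the usual care. Contamination and nuclear copies of mitochondrial DNA can produce mixed positions even on a well-matched reference, and nuclear copies may differ between the paternal strains. Inspect the supporting reads before treating a difference as biological. The threshold also means that the analysis says nothing about variants below 15%. Neither limitation calls for a castaneus mitochondrial reference, because none of these mice belongs to that maternal lineage.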